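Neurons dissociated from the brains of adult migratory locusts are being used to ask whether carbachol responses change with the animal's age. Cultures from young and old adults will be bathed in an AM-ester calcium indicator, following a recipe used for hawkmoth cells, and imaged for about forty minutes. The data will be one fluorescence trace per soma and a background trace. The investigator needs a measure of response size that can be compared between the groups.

Only dye in the cytosol reports cytosolic calcium, yet the camera also collects light from dye trapped elsewhere in the cell. After background subtraction, write F = Nq + S, where N is the amount of cytosolic dye, q is its calcium-dependent brightness and S is the trapped fluorescence.

If N and S barely change during a brief response, then

ΔF/F = NΔq/(Nq₀ + S) = (Δq/q₀) × Nq₀/(Nq₀ + S).

The ordinary analysis assumes that the last factor is near one. Cultured locust neurons, however, rapidly sequester and extrude several common AM dyes, raising S and lowering N. When half the resting light comes from trapped dye, the response is halved. As N approaches zero, nothing remains for drift correction to rescue. The hawkmoth recipe therefore cannot be taken on trust, and the procedure follows.

1. Keep N high by starting with Cal-520 AM. Wash for 10 minutes in L15 supplemented with 10 mM HEPES, pH 7.3, and load in it at 8 µM for 90 minutes at 30 °C. Support comes from larval antennal lobe cultures, so validate both adult groups.

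2. Observe a full session. Punctate staining suggests substantial S, and fading in unexposed fields suggests falling N.

3. Impose a large Δq independently of receptors with the ionophore calcimycin at 5 µM, using separate early and late dishes. Weak responses implicate the dye. Late weakness calls for shorter recordings or revised loading, with injection as the fallback.

4. With dim light and constant perfusion, collect 10 minutes of baseline for F₀. Apply 10 µM carbachol for 1 minute, wash for 9, and confirm recovery and repeatability. Finish with calcimycin.

5. Calculate ΔF/F = (F − F₀)/F₀, then 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Inspect values over about 110% for damage.

The attenuation factor cancels in this ratio only if it stays constant, which is why retention must be established first.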